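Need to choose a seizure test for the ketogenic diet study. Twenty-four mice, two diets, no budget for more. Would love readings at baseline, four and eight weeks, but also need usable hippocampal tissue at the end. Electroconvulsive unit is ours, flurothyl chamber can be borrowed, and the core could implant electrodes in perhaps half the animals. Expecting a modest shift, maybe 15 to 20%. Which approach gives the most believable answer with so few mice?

I'd borrow the flurothyl chamber and test each mouse once, at eight weeks, with 12 per diet. Every animal gives you a continuous measurement, without surgery. I'd give up the earlier seizure readings, because repeated flurothyl exposure lowers threshold and would leave you studying diet plus seizure history in both the latencies and the hippocampus. Track weight, glucose and blood beta-hydroxybutyrate at baseline, four and eight weeks instead.

Power is borderline. Twelve per group gives about 80% power for a difference of 1.2 standard deviations, which is an 18% shift if the coefficient of variation is 15%, or 24% if it is 20%. Ask the chamber's owner for control data in your strain before committing. Use one sex and age, and spread each diet over at least four cages, accounting for cage in the analysis.

A common setup is 10% flurothyl in 95% ethanol, dripped onto suspended gauze at 100 microliters per minute in a fume hood, but use the chamber's established settings. Interleave diets at the same time of day, vent fully, replace the gauze between mice, and score videos blind. Prespecify latency to generalized clonus with loss of posture, with first myoclonic jerk secondary. Record weight and temperature, and don't fast the mice, since that makes controls ketotic.

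Open the chamber at the endpoint and collect tissue at a fixed interval. One brief seizure should leave gross histology usable, but changes phosphorylation and metabolites almost immediately, and gene expression within minutes. If those matter, test at seven weeks and collect at eight, accepting some residual effects.

The main alternative is the 6 Hz test, if your unit supports it. It detects ketogenic diet effects well, whereas flurothyl results vary with strain and endpoint, but one yes-or-no result per mouse gives an imprecise threshold. I'd use it, with an up-and-down staircase across animals, if the flurothyl controls look too variable. Implants are worthwhile only if EEG is itself the question.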